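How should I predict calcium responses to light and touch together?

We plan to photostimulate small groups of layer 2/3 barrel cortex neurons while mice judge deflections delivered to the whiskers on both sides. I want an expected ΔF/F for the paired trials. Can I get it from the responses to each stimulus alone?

Yes, but split the light-activated targets by side preference first, because one rule won't fit them all. On average, contralateral-preferring targets reach the sum of their separate responses, while untuned and ipsilateral-preferring targets land about 0.1 ΔF/F below it. That holds with GCaMP6s, soma-targeted C1V1 and threshold deflections, so check your setup in a pilot. Interleave light alone (P), whiskers alone (S) and both (C), and compute D = P + S − C per class. If it agrees, start with P + S for strongly whisker-driven contralateral targets, subtract D for the other targets, and discount untargeted whisker-responsive neighbours by about a fifth.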